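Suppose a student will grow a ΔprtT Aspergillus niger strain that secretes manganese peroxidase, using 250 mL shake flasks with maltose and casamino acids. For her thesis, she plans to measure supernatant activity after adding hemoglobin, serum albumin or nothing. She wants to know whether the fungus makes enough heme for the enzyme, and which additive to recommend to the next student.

Question 1. If hemoglobin beats albumin, has she shown a heme shortage?

No. Albumin tops out near half of hemoglobin's activity, but other heme-free proteins close the gap. In this kind of culture, soy protein at 5 g/L or skim milk at 7.5 g/L performs at least as well as 2.5 g/L hemoglobin.

Question 2. What should she run instead?

Not every lab sees the same pattern, so she should test her strain in triplicate with no additive, 5 g/L autoclaved soy, 2.5 g/L filter-sterilized hemoglobin, 500 mg/L fresh unautoclaved hemin, and soy plus hemin. She should assay on days two and four and subtract values for the untransformed host in each medium, because hemoglobin and hemin can act like peroxidase.

Question 3. If soy matches hemoglobin and hemin adds nothing, what follows?

She has found a cheap supplement. She has not shown that protein distracts proteases, an idea that remains untested, or that heme is abundant, since hemin might be poorly taken up. She should recommend soy and leave hemin out.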